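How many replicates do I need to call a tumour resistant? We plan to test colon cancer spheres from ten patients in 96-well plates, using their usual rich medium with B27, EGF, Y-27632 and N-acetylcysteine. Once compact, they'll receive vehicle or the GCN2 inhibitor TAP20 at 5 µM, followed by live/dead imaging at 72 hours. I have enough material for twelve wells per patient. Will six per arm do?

Best answer: Look at what all twelve wells have in common, which is a compound added to stop cells dying. Replication measures scatter, and cannot reveal a bias that every replicate shares. If the background treatment blocks the response, more wells just make the wrong answer more convincing.

Your Y-27632 can do this. It can remove essentially all the core death that three days of GCN2 inhibition would produce, so sensitive patients could look reproducibly resistant. The evidence is thin and other labs' results are mixed, so find out whether it happens in your cultures.

Spend the twelve wells on four arms of three. After about three days of sphere formation, wash, then give vehicle or TAP20, each with or without Y-27632. Keep the rich medium, as compact spheres need no added starvation. Check that withdrawal leaves them viable and similar in size and compaction, then compare core death with each arm's own vehicle. Use that variation to plan independent repeats.

Get TP53 status and include a responsive wild-type control, because mutants may stay negative after washout. For persistent negatives, confirm blockade of starvation-induced ATF4. Low glutamine is no tiebreaker, since labs disagree even on the direction of that response. Any negative lacking the washout comparison should read "no killing detected in the presence of Y-27632; sensitivity undetermined."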